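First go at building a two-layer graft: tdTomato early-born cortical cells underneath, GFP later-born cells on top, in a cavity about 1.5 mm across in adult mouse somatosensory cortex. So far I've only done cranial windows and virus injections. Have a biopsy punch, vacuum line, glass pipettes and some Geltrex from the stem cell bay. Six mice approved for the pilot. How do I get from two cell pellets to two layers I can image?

I'd layer them directly in the cavity, keeping it shallow for two-photon imaging. Punch and aspirate to about 0.6 mm deep, which holds roughly 1 µL. Stop all bleeding with saline and Gelfoam, then wick away fluid.

Resuspend each pellet at about 500,000 cells/µL in 1 part ice-cold Geltrex to 4 parts medium, since richer mixes can leave gaps. That's a Matrigel ratio and results vary between labs, so check setting and wall contact with your lot. Using chilled, wide-tipped pipettes, add 0.6 µL of tdTomato cells, allow 20 to 30 minutes to set without drying, then add 0.4 µL of GFP cells. Let that set and coverslip as usual. The boundary should lie about 250 µm down.

Practice in warm agarose wells, trying 1:3, 1:4 and 1:5, then start with two mice, imaging immediately and weekly at 950 to 1000 nm to distinguish mixing from migration. If layers blend during loading, aggregate each population overnight and stack the aggregates.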